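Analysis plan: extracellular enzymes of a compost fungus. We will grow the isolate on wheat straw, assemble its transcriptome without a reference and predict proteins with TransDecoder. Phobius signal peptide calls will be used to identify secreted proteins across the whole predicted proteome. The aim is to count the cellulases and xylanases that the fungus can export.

Phobius assigns some predicted proteins an early transmembrane helix instead of an expected signal peptide, so one pass could undercount these enzymes. Before filtering, proteins with such a helix and no signal peptide will be shortened to begin at the methionine nearest the helix and reanalyzed, with every change recorded. To judge whether this step is appropriate for our fungus, we will align a sample of those gaining a signal peptide with curated homologs. Provided the homologs are secreted and start near the revised position, we will count the recovered enzymes as putatively secreted alongside the initial positives.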